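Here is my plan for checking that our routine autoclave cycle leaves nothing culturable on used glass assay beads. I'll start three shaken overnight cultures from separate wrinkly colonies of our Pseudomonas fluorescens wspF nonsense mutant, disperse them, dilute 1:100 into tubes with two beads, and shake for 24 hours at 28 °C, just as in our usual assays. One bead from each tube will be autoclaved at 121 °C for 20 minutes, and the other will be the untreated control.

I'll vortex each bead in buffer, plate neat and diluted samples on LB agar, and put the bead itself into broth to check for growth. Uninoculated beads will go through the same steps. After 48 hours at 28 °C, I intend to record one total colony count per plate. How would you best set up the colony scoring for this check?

Any colony from an autoclaved bead would need explaining, whatever it looked like, and that largely settles how much detail the scoring needs. A wspF mutant can give rise to smooth descendants during shaken growth, since further mutations can switch off its costly cellulose production. You may therefore see a mixture on the untreated plates. That would matter if you were measuring the fitness or stability of the wrinkly type, but here both forms count as culturable cells. Neither makes spores, and neither should come close to surviving 121 °C steam for 20 minutes.

Could smooth variants make the test too easy by reducing attachment? You are growing the beads exactly as in your usual assays, so they should carry the load you actually need to kill. The untreated bead from each tube will show directly whether a substantial population was there, and three separate starting colonies guard against one unrepresentative culture.

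Clumping and incomplete removal by vortexing will make the counts underestimate that load. They could also let a rare survivor escape plating, but you put the bead itself into broth, where attached cells can still grow. The uninoculated beads will help you recognize contamination introduced during handling. Two days at 28 °C is ample for this organism to form colonies ordinarily, and although injured cells can lag, this treatment is far beyond the marginal heating at which that becomes a serious concern.

Keep your one total count per plate, including every colony regardless of appearance. Use a countable dilution for each untreated bead, record zeros on the neat plates as zeros, and enter the broth result alongside. Sorting colonies into types would add work without changing the verdict. I would strongly expect plentiful growth from the untreated beads, with blank plates and clear broth from the autoclaved and uninoculated ones. If that is what you see, you can report that the cycle left nothing culturable on these beads under your recovery conditions.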